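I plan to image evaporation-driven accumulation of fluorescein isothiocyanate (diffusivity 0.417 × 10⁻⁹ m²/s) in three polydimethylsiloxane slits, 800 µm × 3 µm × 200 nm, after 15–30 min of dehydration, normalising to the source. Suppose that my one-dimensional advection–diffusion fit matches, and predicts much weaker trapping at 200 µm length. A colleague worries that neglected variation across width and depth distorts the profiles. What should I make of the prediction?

A one-dimensional description holds when dye mixes across the slit much faster than it travels along it. Taking diffusion time as distance squared divided by diffusivity gives about 0.1 ms across the 200 nm depth and 0.02 s across the 3 µm width. The corresponding time along 800 µm is about 1,500 s, comparable to the experiment. Each molecule therefore samples the whole cross-section tens of thousands of times while the profile develops.

The velocity does vary across the slit, so shear could in principle broaden the profile. For that to matter, the Péclet number based on width would have to exceed one, requiring speeds above about 140 µm/s. Pronounced axial accumulation needs only a few micrometres per second. Even at an illustrative 10 µm/s, the transverse Péclet number is about 0.07, and the Taylor dispersion correction is far below one percent. Charged walls could partly exclude the anionic dye at low ionic strength, but that distribution also equilibrates rapidly and would mainly alter the effective transport coefficients.

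Shortening the slit favours diffusion back to the source. If water leaves through the walls at a fixed rate per unit length, a fourfold shorter slit draws a fourfold slower inflow over a quarter of the distance, lowering the axial Péclet number about sixteenfold. Even at unchanged velocity, it would fall fourfold. The diffusive escape time drops to about 100 s, well within the dehydration period.

The prediction of much weaker trapping at 200 µm is therefore sound, given the same cross-section, solution and drying conditions. The shorter slit should show a flatter profile and much less enrichment relative to the source, and a three-dimensional model would not change that conclusion.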